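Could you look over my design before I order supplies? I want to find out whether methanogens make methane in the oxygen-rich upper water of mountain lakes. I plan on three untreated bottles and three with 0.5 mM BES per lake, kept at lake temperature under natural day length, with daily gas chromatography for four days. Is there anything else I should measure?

Add assays for mcrA and methanogen 16S rRNA, covering genes and transcripts, on the first and last days. BES does inhibit methanogens, but in water like yours it also pushes net production above the control around a third of the time. Nobody has pinned down why. A flat response could therefore be two effects cancelling.

Wherever BES bottles outproduce controls, calculate no methanogen share from the difference. For lower or equal rates, consult the markers first. Credit a contribution when a drop coincides with expression, and look for another source when methane accumulates with markers absent throughout.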